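Rules for recognising things tend to admit cases their authors never examined. Immunologists transplant marrow into mice thought to lack innate lymphoid cells, then count cells bearing certain markers as donor offspring. Yet immature host cells in the lung pass that test too. Adding mice only measures the inflated count more precisely.

Consider a question from crop science.

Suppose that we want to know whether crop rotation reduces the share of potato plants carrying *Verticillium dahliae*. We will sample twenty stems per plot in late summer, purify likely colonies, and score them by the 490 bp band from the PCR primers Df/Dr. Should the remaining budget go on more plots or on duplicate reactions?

Either choice repeats one recognition rule, and whatever wrongly satisfies it will do so in every replicate. Other potato fungi, like the host's lung cells, could provide a background that persists as the target declines, making rotation look less effective.

Such a fungus exists. *Gibellulopsis nigrescens* resembles *V. dahliae*, lives in potato and can yield the same band, though nobody knows why. So budget first for confirming every positive. Sequence its ITS barcode with primers ITS1/ITS4, place it in a tree of authenticated references, and exclude the hybrid *V. longisporum* with primers A1f/A1r. Count only confirmed cultures, and spend what remains on plots.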